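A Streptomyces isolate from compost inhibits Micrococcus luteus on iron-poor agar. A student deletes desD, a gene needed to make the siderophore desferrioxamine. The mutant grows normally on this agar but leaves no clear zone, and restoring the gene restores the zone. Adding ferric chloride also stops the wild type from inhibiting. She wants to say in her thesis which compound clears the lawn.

**1. Can she name desferrioxamine?**

Not yet. She has shown that inhibition requires desD and low iron. Another product might rely on the siderophore's machinery or signalling, vanishing and returning with the gene. Iron represses that same pathway, so it provides no independent confirmation.

**2. Which experiment matters most?**

She should measure how much desferrioxamine the isolate makes, then test HPLC-pure, iron-free compound at doses spanning that level, using the original agar and indicator. Solvent and iron-saturated compound serve as controls. A faint halo at realistic doses cannot explain a wide zone.

**3. What else must she check?**

She should measure siderophore and activity in several low-iron media and any other inactive mutants, comparing extracts on one agar because medium can alter sensitivity. Plenty of siderophore without inhibition argues that it is insufficient. She should also fractionate wild-type and mutant cultures and assay every fraction. If desferrioxamine reproduces the zone and the activity purifies with it, she can name it. Loss of activity upon iron loading would then support iron withholding.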